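A blank spot on a lipid-binding test seems to say that a protein ignores that lipid. Yet coating the test membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker covers the small lipid heads before the test protein arrives.

Bacteria offer a similar trap. Changing one amino acid in a surface protein can abolish antibody staining of intact cells, which suggests failed export. The protein is nevertheless outside and working, probably folded so that the antibody cannot grip it. In each case, binding requires access as well as presence.

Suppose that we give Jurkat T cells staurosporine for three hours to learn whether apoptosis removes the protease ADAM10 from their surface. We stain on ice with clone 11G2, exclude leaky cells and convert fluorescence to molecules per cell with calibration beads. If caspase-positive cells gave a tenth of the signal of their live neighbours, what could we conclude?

That count assumes that one patch of protein stays equally reachable on two different surfaces. Apoptotic cells, however, expose the lipid phosphatidylserine. The membrane itself may then act as the blocker, with a change of posture hiding the protein much as the bacterial fold probably does. Beads cannot correct for that, and we would overstate any loss.

In fact, 11G2 almost stops staining apoptotic T cells while ADAM10-dependent shedding increases, probably because phosphatidylserine brings its epitope too near the membrane. Alone, it supports only a report of reduced epitope accessibility, with abundance undetermined. To go further, stain another extracellular epitope, validating that antibody against surface biotinylation and knockout cells. For each antibody, divide background-subtracted apoptotic signal by background-subtracted live signal. A much lower ratio with 11G2 would support masking, while matching decreases would support real loss.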